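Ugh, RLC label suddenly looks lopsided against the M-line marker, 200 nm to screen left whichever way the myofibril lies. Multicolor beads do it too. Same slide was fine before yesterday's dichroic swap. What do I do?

The new dichroic has almost certainly shifted one color channel relative to the other. An offset that stays screen left and appears in beads is optical, so your labeling is fine.

First reseat the dichroic, since a slight tilt is the likeliest cause. Check that it lies flat, faces the way the manufacturer specifies and isn't pinched, and that the cube clicks fully home. Then reimage the beads. If the shift remains, the new part probably differs in wedge or thickness, and refitting the old one is the quickest test. If you use an image splitter or two cameras, realign the channels on the beads.

A stable leftover offset is fine to correct in software. Image 100 nm multicolor beads across the field with your usual objective and filters, measure their displacement, and apply that correction to one channel. A translation is enough if the shift is uniform, while an affine transform handles added rotation or scaling. Check it on a fresh bead field, aiming for residuals below about 20 to 30 nm, and take a z-stack in case focus shifted too. The RLC should then sit symmetrically about the M-line again.

Before touching anything, save bead images in the current state so you can rescue the data taken since the swap.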